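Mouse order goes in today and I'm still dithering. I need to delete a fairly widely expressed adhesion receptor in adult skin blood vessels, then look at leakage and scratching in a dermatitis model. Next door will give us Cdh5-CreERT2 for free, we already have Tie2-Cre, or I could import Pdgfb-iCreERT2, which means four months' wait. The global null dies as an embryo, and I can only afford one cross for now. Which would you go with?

Take the Cdh5-CreERT2, since it lets you delete in adults and start now. Tie2-Cre acts in the embryo, so it could reproduce the lethality, and it also deletes in blood cells, which would confound dermatitis. Pdgfb-iCreERT2 largely spares skin lymphatics, which Cdh5 does not, but I'd only import it later if you need to separate the two.

1. Ask next door which Cdh5 line it is, as efficiency varies, and request a male. Breed toward homozygous floxed litters with one Cre-positive parent, which takes two generations.

2. At seven to eight weeks, give tamoxifen in corn oil at 75 mg/kg intraperitoneally for five days. Dose Cre-negative floxed littermates identically, and include some treated Cre-only mice when you can.

3. Wait three to four weeks before inducing dermatitis, so the receptor turns over and tamoxifen effects fade. Watch the first cohort for weight loss and edema.

4. Confirm protein loss in skin endothelium and retention in leukocytes, since a reporter doesn't prove your gene was deleted. Also check perineurium, the CD31-negative sheath around nerve bundles, which expresses Cdh5 and may recombine under your regimen. If it loses the receptor, nerves could be affected, so attribute scratching changes to Cdh5-expressing cells until a driver verified to spare perineurium reproduces them.

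5. Measure leakage in both untreated and inflamed skin with a 30-minute Evans blue assay, which depends less on lymphatic drainage than ear swelling does. Film scratching beforehand and score it blind.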